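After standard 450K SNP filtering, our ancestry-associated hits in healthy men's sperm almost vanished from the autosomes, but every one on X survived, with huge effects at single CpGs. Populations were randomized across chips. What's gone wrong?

Most likely your SNP filter never covered X, and the survivors are genotype artifacts. The widely used Chen 2013 polymorphic list flags no X or Y probes, which is easy to miss because its cross-reactive companion covers both. Men have one X, so a variant that destroys a CpG gives an all-or-nothing signal, and population differences in allele frequency become huge effects at isolated probes.

Count the SNP exclusions by chromosome, separately from the cross-reactive ones, both in your data and in the source list. If X has none, either the list covers only autosomes or the names failed to match, such as X versus chrX or 23. Converting chromosome names to integers also turns X into NA. Then plot the betas for each man. Two distinct clusters with no heterozygous middle band, in different proportions across populations, would strongly support genotype.

Refilter by probe ID using the Zhou lab's current 450K masks, including those for your populations, and rerun. Make sure you cover both CpG bases, the extension base for type I probes and the last five bases at the probe's 3' end. Expect variants above 1% frequency to remove roughly 150 to 180 X probes, fewer than the autosomal rate would suggest, though newer or population-specific masks will differ.

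If X was properly filtered, look up the survivors in gnomAD for missed variants, and check cross-reactivity and total intensity, since repeats and deletions can produce similar patterns. Before believing any remaining hit, sequence the site in unconverted DNA from a few men at each extreme, then confirm methylation by bisulfite pyrosequencing.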